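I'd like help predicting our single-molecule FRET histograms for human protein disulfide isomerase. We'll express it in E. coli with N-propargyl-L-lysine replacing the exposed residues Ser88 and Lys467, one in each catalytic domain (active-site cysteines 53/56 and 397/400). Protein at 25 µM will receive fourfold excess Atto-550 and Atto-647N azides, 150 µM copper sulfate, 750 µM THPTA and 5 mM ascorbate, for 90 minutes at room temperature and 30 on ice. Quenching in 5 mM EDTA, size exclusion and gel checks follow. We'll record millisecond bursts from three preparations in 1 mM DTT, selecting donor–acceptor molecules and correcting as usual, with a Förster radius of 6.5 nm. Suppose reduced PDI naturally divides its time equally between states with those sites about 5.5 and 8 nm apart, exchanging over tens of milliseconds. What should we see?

Each burst reports the fraction of donor excitation transferred to the acceptor, which follows E = 1/[1 + (r/R0)^6]. With a Förster radius of 6.5 nm, separations of 5.5 and 8 nm give about 0.73 and 0.22. States lasting tens of milliseconds will usually survive a millisecond burst, so they should be resolved.

One risk is that copper and ascorbate generate oxidants that damage the active-site cysteines, leaving molecules that cannot be reduced. To reshape the histogram, irreversible damage would have to affect a sizeable fraction. However, fivefold THPTA limits oxidative damage, and these closely paired cysteines preferentially form disulfides, which 1 mM DTT reverses once copper is removed. A damaged minority is more plausible than wholesale conversion. The substitutions and dyes could also disturb folding or the equilibrium, with about 2 kJ/mol turning equal occupancy into roughly 70:30. Exposed sites outside the catalytic motifs make loss of either state unlikely, though a modest skew is possible. Comparing insulin reduction with wild-type PDI would check for functional damage from either source.

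Dye behaviour could also imitate a second state, since a bleached or blinking acceptor lowers apparent transfer and Atto-647N can stick to protein. Selecting for an active acceptor removes most dark-acceptor events, while sticking or swapped dye positions would more likely broaden peaks than separate them by 0.5. If PDI had only one state, or exchanged much faster, the selected bursts would form one main peak, perhaps with a bleaching tail.

Under the stated supposition, the histograms should show two well-separated peaks near E = 0.22 and 0.73, with roughly equal areas in all three preparations. Shot noise will broaden them, and dye linkers may shift their centres slightly. A faint bridge, roughly a few percent to a tenth of bursts, should come from molecules switching during transit.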